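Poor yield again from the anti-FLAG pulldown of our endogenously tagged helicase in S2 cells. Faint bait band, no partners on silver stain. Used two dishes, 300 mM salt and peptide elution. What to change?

My best bet is too little material, with 300 mM salt also stripping partners. Scale up to about 1 billion cells (100 to 200 mL of suspension culture) and bind and wash at 150 mM salt with 0.1% NP-40. Use 30 to 50 µL of packed resin for two hours at 4°C, with protease inhibitors and an untagged control.

Blot matched fractions of pellet, input, flow-through, eluate and boiled beads to locate any other losses:

- Bait in the pellet means poor extraction, common for chromatin-bound helicases. Add Benzonase with 2 mM magnesium, or extract nuclei at 350 to 420 mM salt and dilute to 150. Nuclease will remove partners bridged by RNA or DNA.
- Bait left on the beads means poor elution. Use two or three 30-minute rounds of 3xFLAG peptide at 0.2 to 0.5 mg/mL. Single FLAG peptide elutes a triple tag poorly.
- Bait in the flow-through means poor capture. Omit DTT, which can damage the antibody, and consider moving the tag if binding stays weak.

If the bait improves but partners remain invisible, send washed beads and controls for mass spectrometry anyway, ideally in triplicate with final detergent-free washes, since it detects much that silver misses. If that finds nothing, try crosslinking cells with 0.1 to 0.3% formaldehyde for ten minutes to catch transient partners.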